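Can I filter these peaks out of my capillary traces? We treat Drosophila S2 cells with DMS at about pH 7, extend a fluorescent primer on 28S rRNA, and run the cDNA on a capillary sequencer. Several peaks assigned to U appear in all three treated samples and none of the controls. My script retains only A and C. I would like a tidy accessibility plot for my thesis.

Keep them in the plot, separately marked, along with reproducible G peaks. Set G and U to missing only in folding restraints. Your sequencer detects the same stops as a gel, and cellular U stops may be pseudouridines. Filtering hides that clue, while a structural explanation could overreach. Reports are sparse and inconsistent, so consult known fly modification sites and test yours.

Expose roughly 30 micrograms of total RNA, never DMS-treated, to the carbodiimide CMCT (0.17 M, denaturing urea-bicine-EDTA near pH 9, 37 °C, 10 minutes). Precipitate, then strip ordinary G and U adducts (50 mM sodium carbonate, 2 mM EDTA, pH 10.4, 37 °C, four hours). Run extensions alongside a CMCT-free control. Skip strong natural stops, and suspect incomplete stripping if G and U peaks abound.

Peaks shared by both assays probably represent accessible pseudouridines. Those unique to CMCT suggest protected pseudouridines, so DMS silence cannot exclude modification. Those unique to DMS may reflect local environment. Without the test, report possible pseudouridines and mention that alternative.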